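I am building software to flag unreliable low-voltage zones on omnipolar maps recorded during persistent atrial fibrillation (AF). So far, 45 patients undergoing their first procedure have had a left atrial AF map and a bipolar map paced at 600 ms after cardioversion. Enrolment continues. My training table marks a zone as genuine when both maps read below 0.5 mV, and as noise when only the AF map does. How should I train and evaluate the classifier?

Your labels need repair before any training. Slow pacing lets rate-sensitive tissue recover its voltage, and something like nine tenths of your "noise" zones would probably be low again at a fast rate. The classifier would learn to discard reproducible abnormalities.

For new patients, obtain pre-ablation bipolar maps at 600 and then 250 ms, holding catheter, settings, density and pacing site constant. Require 1:1 capture, pause for hypotension, and set aside patients who need slower pacing for separate analysis.

Pair points within 3 mm and retain your cutoff. Use "fixed" for AF zones that stay low at 600 ms, "functional" for those low only at 250 ms, and "unconfirmed" for those normal on both paced maps. Your existing genuine zones become fixed. Your noise zones are indeterminate and cannot serve as negative examples.

Train on patients mapped at both rates, split training and test sets by patient, and report precision and recall for each class. Expect unconfirmed zones to be scarce, and plan recruitment accordingly. None of these labels identifies a proven ablation target.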